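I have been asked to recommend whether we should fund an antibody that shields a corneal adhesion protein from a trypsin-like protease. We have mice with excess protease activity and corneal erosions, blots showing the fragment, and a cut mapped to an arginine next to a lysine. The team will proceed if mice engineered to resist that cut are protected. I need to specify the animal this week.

A hasty result could kill a good antibody program: if I replace both basic residues, the protein might fail, cause erosions itself and masquerade as failed protection. The extra edit may barely improve resistance anyway. I will request glutamine at the P1 arginine alone, touching the lysine only if corneal cleavage stays substantial. Normal levels, location and dimerization will not reassure me. Since this default comes from one protein, I need survival, histology and fluorescein uptake in otherwise normal homozygotes, wild types, substrate knockouts and protease knockouts. An allele that mimics substrate loss cannot inform our funding decision.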